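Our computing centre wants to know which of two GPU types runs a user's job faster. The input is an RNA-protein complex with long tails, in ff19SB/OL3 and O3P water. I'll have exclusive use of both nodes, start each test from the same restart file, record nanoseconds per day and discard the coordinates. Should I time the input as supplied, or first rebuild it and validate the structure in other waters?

Competing jobs are the usual threat to a benchmark, but exclusive nodes remove that.

The input does combine solvent and solute models that may pull unevenly against each other. Probably because of that, O3P with ff19SB/OL3 can disorganize a protein from its tails over hundreds of nanoseconds. Anyone interpreting the motion should use fixed-charge water and compare contacts in OPC with ff14SB/OL3 in SPC/E, as even OPC can fail in long runs.

To mislead, however, the damage has to feed into a conclusion about the molecule. Yours concerns hardware. Whether or not the tails fray, both cards handle the same particles and the same force calculations, whereas changing the water would change the workload. Time the input as supplied, repeat a few times on each card, and report the speeds.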